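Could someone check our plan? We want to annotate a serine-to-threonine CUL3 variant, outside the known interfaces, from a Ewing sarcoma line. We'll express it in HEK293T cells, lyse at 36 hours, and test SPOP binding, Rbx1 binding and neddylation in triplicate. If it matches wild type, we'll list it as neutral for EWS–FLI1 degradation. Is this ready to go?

Best answer: Your claim concerns the end of a pathway, while your evidence concerns its beginning. That gap produces optimistic errors, since a downstream blockage can leave upstream signs untouched. Malaria researchers meet it when they count parasite cysts in mosquito guts: at high temperatures, many of those infections never reach the salivary glands, so the count exaggerates infectiousness.

Here the assembled ligase is the cyst, and destruction of EWS–FLI1 is arrival in the glands. You might record full activity where there is none.

Although documented only narrowly, a conservative CUL3 change away from the interfaces can pass your three tests and still impair degradation, apparently because SPOP recruits substrate less well.

So extend the plan. Blot for EWS–FLI1 with vector, wild type and variant at matched expression. Inhibit the proteasome briefly, immunoprecipitate SPOP, and compare bound substrate per SPOP. In the original line and several wild-type lines, deplete CUL3 and SPOP separately. Withhold "neutral" if binding is weaker, or if verified depletion fails to raise substrate in your line.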